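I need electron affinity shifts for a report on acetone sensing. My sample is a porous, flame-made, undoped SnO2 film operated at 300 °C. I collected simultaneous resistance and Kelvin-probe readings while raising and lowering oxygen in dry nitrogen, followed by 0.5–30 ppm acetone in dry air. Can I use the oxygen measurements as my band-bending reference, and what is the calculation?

Data like these arise because adsorbed oxygen captures electrons and bends the bands upward, raising resistance and work function together. Acetone reacts with surface oxygen and lowers the barrier again.

An oxygen reference becomes unreliable when oxygen also shifts the work function by another route. That is suspected on flame-made, undoped γ-WO3, where the relation can be non-monotonic, possibly owing to molecular adsorption. Your film is SnO2, which shows classical band bending under these dry conditions, so go ahead with the standard calibration.

Fit the oxygen points to ln(R/R_air) = Δφ/(m_ref·kT), referring both signals to the oxygen level of air. At your temperature, kT is about 49 meV. As with any calibration, look at the residuals and the agreement between ascending and descending steps.

For every acetone concentration, compute Δχ = Δφ − m_ref·kT·ln(R/R_air), measuring changes from the dry air baseline. The subtracted term is the band-bending change, and the remainder is the affinity shift if the bulk Fermi position stays fixed. Include slope uncertainty and probe noise in your error bars.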